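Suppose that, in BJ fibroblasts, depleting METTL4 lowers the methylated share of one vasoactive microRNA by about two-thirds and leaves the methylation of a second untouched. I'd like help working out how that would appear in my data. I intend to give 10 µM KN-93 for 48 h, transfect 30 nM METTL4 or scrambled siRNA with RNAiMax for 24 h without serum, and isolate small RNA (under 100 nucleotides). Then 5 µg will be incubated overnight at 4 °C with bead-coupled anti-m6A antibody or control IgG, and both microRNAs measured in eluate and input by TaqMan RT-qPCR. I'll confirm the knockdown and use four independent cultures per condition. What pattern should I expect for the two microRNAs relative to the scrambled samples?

The antibody pulls down molecules carrying the methyl mark, while the input measures all copies of that microRNA, methylated or not. Eluate divided by input, corrected for the portion of sample kept as input, therefore tracks the methylated share. Capture is incomplete, so the value is relative, but comparable capture across samples lets you compare conditions. IgG shows how much sticks nonspecifically.

Transfection and a day without serum could change how much of either microRNA the cells contain, and that would change the raw eluate signal. However, the scrambled cultures receive the same KN-93, lipid, siRNA dose and serum withdrawal, so that stress is shared. Even if METTL4 depletion itself changed abundance, the input would move with the eluate. Halving a microRNA without changing its methylation halves both measurements and leaves their ratio unchanged. Abundance changes therefore will not mimic the loss of methylation in this design.

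For the first microRNA, expect input-normalised anti-m6A recovery to fall to about one-third of the scrambled value. With efficient PCR, the eluate Ct minus the input Ct will rise by about 1.6 cycles. As an illustration, 6% of input in scrambled cells would become about 2% after knockdown. For the second microRNA, expect recovery relative to scrambled to stay near 1, with essentially no change in that Ct difference. IgG recovery should be low and similar in both conditions, well below the anti-m6A recovery in scrambled samples.

Calculate percent input for each culture, subtract its IgG value, and compare the four knockdown cultures with the four controls, doing the statistics on a log scale. A threefold change should be visible with ordinary pulldown variability. With knockdown confirmed, the pattern will be a selective drop of about two-thirds for the first microRNA and no change for the second.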